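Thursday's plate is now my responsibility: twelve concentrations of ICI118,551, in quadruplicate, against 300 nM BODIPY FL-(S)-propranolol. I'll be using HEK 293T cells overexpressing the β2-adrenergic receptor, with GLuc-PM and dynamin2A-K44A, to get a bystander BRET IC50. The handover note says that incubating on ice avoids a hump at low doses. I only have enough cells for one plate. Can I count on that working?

Yes, I can plan on it, because this is the very receptor, tracer, competitor and cell line in which ice is known to work. Two hours at room temperature with a little ICI118,551 lifts the signal above tracer alone, even with the dynamin mutant. Two hours on ice gives an ordinary one-site curve.

The open question is why. More receptor might reach the surface, tracer might come free from intracellular sites, or receptors might move nearer the luciferase. My choice doesn't depend on the answer, and I needn't spend cells on a warm comparison.

I should expect an IC50 in the region of 10 nM. That value belongs to the cold assay, since chilling also changes affinity and binding rates.

On Thursday I'll wash into modified Krebs–Ringer at pH 7.4, add the ligands, and leave my one plate on ice for the whole two hours. Then I'll add 5 μM native coelenterazine, read at 27 °C, scale the 530/480 ratios between tracer-free and tracer-only wells, and fit one site to all twelve concentrations.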